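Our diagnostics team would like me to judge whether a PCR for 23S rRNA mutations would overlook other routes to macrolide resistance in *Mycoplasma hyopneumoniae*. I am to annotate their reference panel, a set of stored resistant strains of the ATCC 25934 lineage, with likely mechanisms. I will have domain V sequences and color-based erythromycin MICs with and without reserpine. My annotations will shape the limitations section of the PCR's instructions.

Anything I write about efflux will rest on the reserpine wells being able to grow. The customary 20 µg/mL addition inhibits this lineage without erythromycin, so it could lower apparent MICs and put a false mechanism into the instructions. At 5 µg/mL, growth is normal and large shifts still show. That is established for one medium, and I will check tolerance first if our broth differs.

Both dilution series need equal solvent. For each strain, I will accept MICs only when the antibiotic-free reserpine, solvent-only and untreated wells turn together. Then I will divide the MIC without reserpine by the one with it.

A repeatable ratio of four or more earns the annotation "suggestive of efflux", since I am not measuring transport. If such a strain has no detected domain V mutation, it illustrates resistance the PCR could miss. A mutant that drops about fourfold but stays highly resistant may have both mechanisms. An unchanged MIC gets "efflux not excluded".

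I will base the annotations on controlled runs at 5 µg/mL.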